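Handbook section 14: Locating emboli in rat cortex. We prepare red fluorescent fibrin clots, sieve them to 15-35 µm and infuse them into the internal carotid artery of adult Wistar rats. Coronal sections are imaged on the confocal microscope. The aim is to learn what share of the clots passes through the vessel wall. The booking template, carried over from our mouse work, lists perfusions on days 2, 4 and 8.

A section shows only clots that arrived and have not yet dissolved. Although they can last days in mice, small fibrin clots in rats can vanish from vessels and parenchyma within 24 hours, leaving every booked day empty.

1. Replace the template with a pilot at 0, 1, 3, 6 and 24 hours. These times are untested and the rat evidence is thin, so check each preparation. Time zero confirms that the label survives processing.
2. Add a low, known dose of green polystyrene beads, since beads also block vessels. Exclude brains with few or none, because failed injections mimic clearance.
3. Count both colors in the same sections. Divide each clot-to-bead ratio by the time-zero ratio to estimate the fraction remaining. Fragments can inflate it.
4. Book the main experiment while clots remain plentiful. Use intravenous lectin and laminin staining to distinguish lumen, wall and parenchyma.
5. If clots are absent, record the tissue searched, because location shares are undefined.
6. Use beads for passage over days, since they persist. Their proportions do not describe fibrin.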